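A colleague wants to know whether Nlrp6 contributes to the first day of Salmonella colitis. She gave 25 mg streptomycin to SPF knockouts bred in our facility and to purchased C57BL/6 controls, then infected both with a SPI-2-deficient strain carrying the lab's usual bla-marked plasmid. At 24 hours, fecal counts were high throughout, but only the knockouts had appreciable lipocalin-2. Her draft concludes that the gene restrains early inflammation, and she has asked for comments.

The customary approach is to give streptomycin and trust SPI-1 to produce early colitis, but with a SPI-2 mutant this can leave normal mice densely colonized and barely inflamed. The outcome depends on which microbiota survives the drug. Her two groups have different origins, so their flora could explain the apparent genotype effect.

I recommend repeating the experiment in littermates with ampicillin, which induces early colitis more reliably and can raise day-one lipocalin-2 by about two orders of magnitude. She should first verify that the plasmid confers resistance, since leftover drug could suppress a sensitive inoculum. Every mouse should then receive a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, followed 24 hours later by 5 × 10^7 CFU orally.

Support for this regimen is limited to one institution, so a local pilot comes first. Lipocalin-2 should be low before infection and well above 200 ng/g a day afterward, with about 10^9 CFU/g feces and colitis on cecal histology. She should not pool the new results with the streptomycin data.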